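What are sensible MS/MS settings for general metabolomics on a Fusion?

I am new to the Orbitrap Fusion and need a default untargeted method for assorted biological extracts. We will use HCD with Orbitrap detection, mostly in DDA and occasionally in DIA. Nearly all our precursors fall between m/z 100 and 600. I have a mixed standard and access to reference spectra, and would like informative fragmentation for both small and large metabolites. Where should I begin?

Best answer: Orbitrap HCD spectra from a Fusion tend to lose sensitivity above roughly five times the lowest m/z scanned. Beginning at 50 gives useful coverage to around 250, beginning at 85 to around 425, and beginning at 100 to around 500. People often carry 50 over from a Q Exactive, or trust the rule that a scan can span fifteen times its first mass. Either habit can cost larger metabolites the heavy fragments that identify them.

Make 85 your provisional fixed first mass. Then list the heaviest fragments you need. If any is far above 425, try a start near one fifth of its m/z. Your biggest precursors may deserve their own scan.

Next, decide whether anything under 85 matters, such as the amino acid ions at 70, 72 and 84. If so, collect those through an additional scan or injection from 50, limited to precursors under about 250, and confirm that the split works.

Then test the choice, as the evidence is sparse and results differ between labs. From your mix, pick compounds at the bottom, middle and top of the range. Record each with first masses of 50, 70, 85 and 100, leaving energy and ion filling alone. Read absolute intensities for the large fragments and unfragmented precursor. If they climb with the first mass, the range was suppressing them. Settle on the lowest value that keeps the ions you rely on.

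Collision energy comes after that, because this suppression looks much like fragmenting too hard. Normalized steps of 10, 30 and 50% are a fair default, and a leftover precursor at 15–45% of the base peak is usually a good sign.

Finish with head-to-tail reference comparisons across the overlapping masses, reviewing heavy compounds as their own group so that small ones cannot mask trouble. Do not assume the ratio transfers to survey scans, ion trap spectra or newer Tribrids.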